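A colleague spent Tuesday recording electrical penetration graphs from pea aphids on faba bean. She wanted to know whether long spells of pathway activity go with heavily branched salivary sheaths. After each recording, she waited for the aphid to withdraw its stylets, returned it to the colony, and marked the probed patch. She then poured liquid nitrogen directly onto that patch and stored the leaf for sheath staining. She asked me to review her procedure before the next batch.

Her procedure is sound. A direct stream causes trouble when an aphid is still feeding and its stylets must stay embedded to mark a cell. The liquid tends to dislodge the insect and drag them out, which is why such leaves are frozen from the opposite face. Her aphids, however, had withdrawn and were back in the colony before she poured. The sheath branches are hardened saliva inside the tissue, with no insect attached to pull on them. She should keep pouring straight onto the marked patch, then stain and count branches as planned.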